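A Western blot is meant to identify one protein in a mixture. Antibodies from different suppliers can nevertheless pick the same wrong band, probably because they recognise overlapping regions and so bind the same unrelated protein.

Yeast geneticists infer a weak cell wall from bursting, drug sensitivity and stress signalling. All three can instead come from retained glycerol, which probably raises pressure against a reinforced wall. Each time, one fault fools several tests.

**Exercise.**

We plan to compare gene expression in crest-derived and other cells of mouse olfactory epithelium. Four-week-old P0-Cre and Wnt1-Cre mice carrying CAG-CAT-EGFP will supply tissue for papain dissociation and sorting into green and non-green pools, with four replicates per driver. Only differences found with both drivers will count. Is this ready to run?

**Solution.** Both arms classify cells by one signal, so its errors survive the demand for agreement. Like overlapping antibodies, the drivers could agree wrongly, putting lineage neurons in the non-green pool and making neuronal genes seem exclusive to other lineages.

With either driver, CAG-CAT-EGFP can label neighbouring cells but miss receptor neurons, some of which P0-Cre labels through ROSA26-lacZ. Reports are mixed, so first compare both reporters in sections. Accept the non-green pool only if the sorting reporter recombines when your Cre acts and, after germline recombination, marks nearly every cell of each type at four weeks. If the reporters disagree, test sorted non-green neurons for the recombined allele by PCR.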